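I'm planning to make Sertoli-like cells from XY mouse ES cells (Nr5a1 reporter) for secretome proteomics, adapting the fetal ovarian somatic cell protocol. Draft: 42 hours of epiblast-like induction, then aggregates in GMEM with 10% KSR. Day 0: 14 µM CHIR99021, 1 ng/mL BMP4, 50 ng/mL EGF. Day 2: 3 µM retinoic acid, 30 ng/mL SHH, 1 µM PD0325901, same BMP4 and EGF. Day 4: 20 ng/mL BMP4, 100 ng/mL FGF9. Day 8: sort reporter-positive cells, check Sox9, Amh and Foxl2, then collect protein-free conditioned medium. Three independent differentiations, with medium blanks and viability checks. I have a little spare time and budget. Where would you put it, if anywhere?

Your cultures will differ from the ovarian protocol mainly in carrying a Y chromosome and receiving a high dose of FGF9 from day 4. The plan relies on those to redirect cells whose other signals were chosen to produce ovarian soma. In the embryo, Sry must raise Sox9 within a short window, against opposition from WNT and beta-catenin, and there is no assurance that aggregates will meet that timing. The early CHIR is there to specify mesoderm and will be long gone, but nothing restrains the cells' own WNT4 and RSPO1 afterwards. Earlier retinoic acid and continued BMP4 may also favor the ovarian side. FGF9 helps maintain Sox9, but may not be enough to establish it.

The sort would not feel this difference. Nr5a1 is expressed in bipotential progenitors, early granulosa cells and steroidogenic cells as well as Sertoli cells, so a bright, viable population could be largely the wrong type. Three differentiations could reproduce that outcome faithfully, and medium blanks would say nothing about it. Your Sox9, Amh and Foxl2 check should reveal an outright failure, but only on day 8 of the production runs, with no alternative condition ready. If measured in bulk, it could also pass a mixture whose secretome you would then attribute to Sertoli cells.

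Albumin carried over from KSR is another risk, because a fresh medium blank lacks it. Sorting and washing should remove much of it, though, and it is recognizable in the spectra. Proteins secreted by the wrong cells would be much harder to discount.

I would spend the spare effort on one small pilot before any proteomics. Compare the draft with a WNT inhibitor such as IWR-1 added from day 4, both with and without the late BMP4, and stain sorted cells for SOX9, AMH and FOXL2. Scale up whichever condition gives predominantly SOX9-positive, AMH-positive, FOXL2-negative cells at a usable yield, keeping the draft if it does equally well. If none does, postpone the proteomics and work on the sex-determination step.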